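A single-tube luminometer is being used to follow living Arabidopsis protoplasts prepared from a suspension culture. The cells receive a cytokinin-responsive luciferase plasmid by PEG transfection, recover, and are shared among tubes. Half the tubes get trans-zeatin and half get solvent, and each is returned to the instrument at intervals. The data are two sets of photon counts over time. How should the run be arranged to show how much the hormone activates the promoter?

With ample substrate, light tracks the amount of active luciferase. Let B be the integrated light from enzyme made without hormone, and S the extra light caused by treatment. Solvent tubes yield B and treated tubes yield B + S, so:

Fold induction = (B + S)/B = 1 + S/B.

The plasmid is expressed throughout recovery, so waiting enlarges B and pushes the ratio toward one. Dividing by matched baselines merely cancels a common factor. Subtraction leaves the noise of B behind. An overnight recovery can thus conceal most of the response while native genes remain inducible.

It follows that treatment should come once expression is detectable but B is still small. Add 200 µM D-luciferin six hours after transfection, read for an hour, then give 1 µM trans-zeatin or solvent to at least four tubes each. Keep reading, integrate, and report the ratio and difference of the areas.

This mechanism is inferred, and the timing rests on one culture. Check yours at 4, 6 and 8 hours and overnight, choosing the best separation relative to noise.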